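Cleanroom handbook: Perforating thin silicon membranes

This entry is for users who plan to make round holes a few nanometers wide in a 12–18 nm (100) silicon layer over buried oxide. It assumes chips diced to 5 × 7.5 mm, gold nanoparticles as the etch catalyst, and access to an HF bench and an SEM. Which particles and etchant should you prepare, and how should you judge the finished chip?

1. Deposit gold particles 40–200 nm in diameter. These detach in the bath below and leave pores of about 4–5 nm. Particles close in size to the film thickness sometimes remain lodged.

2. Put all HF precautions in place before opening a bottle. Even a small splash of this etchant on skin can be fatal.

3. Prepare a fresh mixture of 160 volumes of water, 320 of 49% HF and 1 of 30% H2O2, giving about 19 M HF and 20 mM peroxide. This step matters most. The bulk-silicon rule that plenty of HF keeps pores straight is insufficient for thin films. At the same HF strength with 155 mM peroxide, 200 nm gold runs sideways through an 18 nm layer, leaving slits less than 10 nm wide that can extend for micrometers. Even 40 or 80 mM does not reliably give round pores.

4. Check the volumes of both reagents. Copying both concentrations covers you whether the peroxide level itself or its proportion to HF controls the shape.

5. Tape the backside to protect it, cover the front with 20 µL for 60 seconds, then rinse and dry.

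6. Survey SEM fields several micrometers wide, so that long slits fit in view. Look for circular undercuts in the oxide, roughly 200–300 nm across, which are much easier to find than the pores they mark.

7. Act on the images. If slits have taken the place of pores, try another chip with half the peroxide and unchanged HF. If that chip has open, round pores, keep the adjustment. If it has slits or no openings, hold the batch. If the original chip shows round pores, with tracks beside only some, that is the normal result, and you should process the remaining chips at 160:320:1.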